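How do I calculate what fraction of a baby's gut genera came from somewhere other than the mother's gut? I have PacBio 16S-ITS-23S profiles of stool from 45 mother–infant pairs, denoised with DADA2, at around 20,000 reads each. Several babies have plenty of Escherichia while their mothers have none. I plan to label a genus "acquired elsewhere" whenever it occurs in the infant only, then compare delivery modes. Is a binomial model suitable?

**Best answer:** Your counts arise from DNA that has survived extraction, amplification of several kilobases, length filtering, denoising and classification. Strains pass through unequally, so a genus forming 10% or more of a mother's community can score zero even while it appears in other samples. Your rule would turn each such miss into an outside acquisition.

Depth does not protect you. The 95% ceiling for zero among N reads is about 3/(N × r), and r, the relative recovery, may be almost nothing. Before fitting any model, do the following.

1. Process a mock community, preferably of gut strains, exactly as you did the stool, and confirm that every member appears. The evidence on dropout is thin and differs between labs, so check your own setup. A pass covers only those strains.
2. Classify the maternal reads before filtering and denoising, and examine unassigned variants and related genera. An empty search leaves failed amplification possible.
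3. Most importantly, retest the same DNA with different primers. Short-read 16S suits your many genera, while targeted plus total bacterial qPCR would suit one. Include known positives and extraction blanks.
4. Recode a mother as positive wherever the genus clearly exceeds the blanks. Where it does not, use the second assay's validated detection limit, as a fraction of 16S copies, for her ceiling.
5. If you cannot retest, report non-detection and the read count, explain that abundant taxa can be missed, and give no percentage. Label the source "unresolved".

Your current maternal carriage rates are minimums, and any dropout also inflates the shares of the remaining genera. The long reads are still valuable, because unrelated people seldom share identical long variants. Use them to examine sharing of the variants you detected, and let short reads check who carries which genus.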